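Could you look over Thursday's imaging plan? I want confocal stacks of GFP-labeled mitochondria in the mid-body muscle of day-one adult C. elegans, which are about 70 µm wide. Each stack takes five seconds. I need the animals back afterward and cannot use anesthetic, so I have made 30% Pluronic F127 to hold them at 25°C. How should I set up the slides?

Flatten the worms to half their diameter or slightly less, because adults crawl through this gel, covering roughly 120 µm during one of your stacks. Light compression with 40 µm spacers still leaves about 25 µm. Getting down to 1–2 µm requires firm friction against the glass.

Mix 30 µm polystyrene beads into your cold gel, apply it to slide and coverslip, and press evenly onto a single bead layer before it sets. Adults tolerate ten minutes of this well. Results are mixed between labs, so first track a mid-body landmark in several animals.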